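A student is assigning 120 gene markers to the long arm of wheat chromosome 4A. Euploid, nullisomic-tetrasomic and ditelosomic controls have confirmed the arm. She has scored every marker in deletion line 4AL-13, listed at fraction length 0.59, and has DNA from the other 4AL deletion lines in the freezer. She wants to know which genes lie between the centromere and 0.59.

The rule for calling them follows from how a deletion chromosome forms.

Let a marker lie at position x, with the centromere at 0 and the telomere at 1. A simple break at b removes everything beyond it, so the marker is present exactly when x < b.

However, a distal segment running from u to v can reattach to the broken end. The marker is then present when x < b **or** u < x < v. If the segment is too small to see by banding, the line is still catalogued as terminal. Line 4AL-13 carries such a segment, so each positive has two possible locations. Fresh DNA contains the same chromosome, and one distal control marker reveals the segment only if it happens to lie within it.

Now take an independent line broken at c, where b < c < u. A proximal marker has x < b < c and must be present. A fragment marker has x > u > c and must be absent. This line separates the two cases. Because u is unknown, c should be close to b.

A larger deletion, broken at a < b, cannot do this. It lacks both the fragment markers and the markers truly between a and b.

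The procedure follows:

1. Score the boundary line with at least two less deleted lines, including one broken just beyond it. Use the whole series for important genes.
2. Call a marker proximal only if all are positive.
3. Call it distal if the boundary line is negative and the others are consistent.
4. If the boundary line retains it but less deleted lines do not, place it from those other lines. Retest single exceptions and bin shared ones separately.
5. Since b and c are themselves microscope estimates, reorder the lines to minimize cases where a larger deletion retains what a smaller one lacks.
6. Check the placements against an assembly or genetic map.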